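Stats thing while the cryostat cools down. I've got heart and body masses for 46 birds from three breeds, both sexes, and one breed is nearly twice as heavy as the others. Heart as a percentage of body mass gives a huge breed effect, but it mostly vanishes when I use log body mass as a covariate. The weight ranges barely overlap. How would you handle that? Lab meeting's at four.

I'd use the covariate model, but report that these data cannot cleanly separate breed from body size. Percentages assume that heart mass rises in direct proportion to body mass. It often rises more slowly, so heavy breeds get lower percentages from scaling alone. However, with so little overlap, the adjusted comparison relies on extrapolation, and losing significance doesn't show that the breeds are alike.

Before four, I'd do the following.

1. Plot log heart mass against log body mass, with colours for breed and symbols for sex. Draw each breed's line only across its own range. This is your main slide.

2. Fit log heart mass against log body mass, breed and sex. Report the slope with its confidence interval, since percentages are only appropriate if it is about 1.

3. Check the residuals, then try a breed by body mass interaction. With roughly 15 birds per breed you will only detect large slope differences, so keep the common slope unless it clearly fits badly. If slopes do differ, there is no single adjusted breed effect.

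4. Convert the breed contrasts to percentage differences with 95% intervals. Small estimates with narrow intervals suggest that size accounts for most of the difference, whereas wide intervals mean you can't tell.

5. If the two lighter breeds overlap, compare them separately, as that is your best supported contrast. Avoid adjusted means at the overall average mass, which may describe hardly any real bird.

Show raw heart and body masses by breed and sex too. If the heavy breed is a meat type, its extra muscle or fat could lower the percentage, and tarsus length would be a useful second measure of size.

For the meeting, you could say: "Heart mass as a percentage of body mass differs among breeds, but this could reflect ordinary scaling. We need more overlap in body mass to establish an independent breed effect."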